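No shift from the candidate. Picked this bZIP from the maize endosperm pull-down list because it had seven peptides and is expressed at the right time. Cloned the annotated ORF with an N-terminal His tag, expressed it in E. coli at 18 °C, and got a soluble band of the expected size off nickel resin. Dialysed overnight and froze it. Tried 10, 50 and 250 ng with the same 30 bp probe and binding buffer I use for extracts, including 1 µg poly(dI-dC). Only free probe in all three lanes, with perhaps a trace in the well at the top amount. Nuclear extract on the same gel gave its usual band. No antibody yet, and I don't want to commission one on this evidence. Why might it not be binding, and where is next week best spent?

My best bet is the binding conditions. A microgram of poly(dI-dC) suits crude extract but can soak up a small amount of purified protein. I'd spend two days on that, then test whether this bZIP needs a partner. The causes I'd consider, in order, are these:

1. There is too much competitor and no carrier. Try 50 and 250 ng of protein with 0, 10, 50 and 250 ng of poly(dI-dC), adding 0.1 mg/mL BSA and 2 to 5 mM fresh DTT, since some bZIPs stop binding when oxidised. Check any shift with unlabelled wild-type and mutant competitors.

2. The protein aggregated during dialysis or freezing, as the trace in the well might suggest. Spin an aliquot at top speed for 15 minutes and compare total and supernatant by SDS-PAGE. Small aggregates can escape that test, so also try fresh, quickly desalted eluate in 200 mM salt and 10% glycerol.

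3. It needs a partner or modification. Many bZIPs bind as heterodimers, so search your list for others. Add your protein to a barely shifting amount of extract and look for a stronger or new band. Wheat germ translation, alone and with a possible partner, tests this further and bypasses E. coli folding problems.

4. The construct is unsuitable. Check the annotated ORF against endosperm RNA-seq for an intact basic region and zipper. If it is right, the fallback is that domain alone fused to MBP.

5. It isn't the protein in your band. Seven peptides establish presence, but not specific binding. Check that it was enriched over a control bait and that the probe has a plausible bZIP site.

On Monday, run the competitor titration and spin test, start a fresh culture and order a probe with that site mutated. If the extract band survives the mutation, go back to the list. I'd commission the antibody only once the recombinant protein, alone or partnered, binds and is sensitive to the same mutations as the extract band.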